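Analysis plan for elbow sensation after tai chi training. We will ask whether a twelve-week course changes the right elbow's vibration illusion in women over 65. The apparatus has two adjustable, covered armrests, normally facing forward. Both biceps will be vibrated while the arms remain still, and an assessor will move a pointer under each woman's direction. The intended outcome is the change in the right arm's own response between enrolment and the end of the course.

Primary data will be collected with the left forearm turned outward, perpendicular to the right and equally elevated. Pointing alone does not ensure a single-arm measure. With unseen, stationary, parallel forearms, adding left biceps vibration lowers the right arm's illusion by around 2–3°, about one fifth, and this rotation removes most of that influence.

For each trial, the illusion will be the judged elevation before vibration minus the judged elevation 30 seconds into it. We will average trials within visits and report the mean of the final-minus-enrolment differences with its confidence interval.

The influence between arms is known in young men, so we will check whether it matters in older women. At enrolment, each woman will complete an additional block with parallel forearms, the right biceps always vibrated, and the left vibrator on or off in random order, with rests between trials. Recruitment will be sufficient to distinguish about 2° from zero.

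That paired difference will be reported separately. The training analysis will use only trials recorded in the outward posture at both visits.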